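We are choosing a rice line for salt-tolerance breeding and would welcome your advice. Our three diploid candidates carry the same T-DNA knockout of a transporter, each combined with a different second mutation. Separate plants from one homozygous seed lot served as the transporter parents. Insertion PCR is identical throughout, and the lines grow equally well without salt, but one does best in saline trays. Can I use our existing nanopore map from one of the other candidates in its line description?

That map describes only the candidate you sequenced. Your seed lot could hold several structures that give identical bands, and each parent could have transmitted a different one. An adjacent duplication might matter only under salt, making you credit the wrong mutation.

Record each founder, then generate nanopore reads for all three candidates from the generation tested in trays. Build three separate assemblies of the locus. Because duplications can outspan reads, also examine coverage for several hundred kilobases in both directions. Window coverage over the genome median should be near 1, rising to 1.5 for a duplication on one homologue and 2 for both. Use split reads to place and orient it.

If the candidates differ, type individual plants and the parental lot by breakpoint PCR, and see whether tolerance segregates with the variant. Score parental plants individually under salt, and recreate the best combination with an independent transporter allele.

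The evidence behind this precaution is from a single Arabidopsis locus, so I cannot give you odds for rice.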